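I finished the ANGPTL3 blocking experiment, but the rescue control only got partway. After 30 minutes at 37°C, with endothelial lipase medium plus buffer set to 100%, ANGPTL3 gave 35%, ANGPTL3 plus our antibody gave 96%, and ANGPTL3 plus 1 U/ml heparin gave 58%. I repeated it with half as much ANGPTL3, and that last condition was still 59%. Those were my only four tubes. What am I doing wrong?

Probably nothing at the bench, but you're missing a tube: EL plus heparin, without ANGPTL3. Soluble EL loses activity at 37°C, and 1 U/ml heparin can speed that loss even while protecting it from ANGPTL3. My best bet is that heparin alone leaves about 60% of your buffer control, in which case 58% is a complete rescue. That would explain why halving ANGPTL3 changed nothing.

The other possibility is that protection really is partial and both ANGPTL3 doses are saturating. Look at the ANGPTL3-only tube from your repeat. If it rose well above 35% while the heparin tube stayed put, that favors a ceiling set by heparin. If it stayed near 35%, halving the dose didn't test much.

Next time, run EL with and without ANGPTL3 at 0, 0.1, 0.3, 1 and 10 U/ml heparin, in duplicate, for the same 30 minutes at 37°C. Add heparin to the EL before ANGPTL3, since it prevents inhibition but doesn't reverse it. Divide each ANGPTL3 result by its partner at the same heparin concentration. If 1 U/ml heparin alone gives about 60%, your rescue worked, and you can use the lowest dose that still protects. If it gives about 100%, the rescue is partial, and the titration will show whether more heparin helps. If it doesn't, dilute ANGPTL3 in threefold steps and retest at a dose giving about half its maximal inhibition.

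To confirm faster decay in your preparation, also add heparin to a buffer control just before reading. An immediate drop suggests assay interference, while a loss that needs the incubation points to inactivation.

Check how the EL medium was collected, too. If you released the enzyme with heparin, every tube already contains some, so count that in the final concentration or collect a batch without it.

Your antibody result, from 35% to 96%, looks like near-complete blocking. Add an antibody-only tube and an ANGPTL3 plus isotype control tube to show that it's specific. If those behave, your conclusion stands even if heparin never gives a full rescue.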